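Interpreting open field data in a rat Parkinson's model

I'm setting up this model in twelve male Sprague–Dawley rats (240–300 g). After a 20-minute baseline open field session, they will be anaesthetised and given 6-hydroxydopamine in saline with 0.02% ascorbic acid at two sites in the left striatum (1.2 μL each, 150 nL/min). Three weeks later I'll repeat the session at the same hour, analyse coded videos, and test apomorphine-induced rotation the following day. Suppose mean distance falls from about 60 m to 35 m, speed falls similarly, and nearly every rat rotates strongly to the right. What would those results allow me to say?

We have a 25 m fall, about 40%, so let's see what could be large enough to produce it. First we can size up the surgery and solvent. We inject 2.4 μL into a striatum of roughly 30 μL, taking eight minutes per site, which lets fluid spread with little pressure damage. The ascorbic acid totals about 0.5 μg at roughly 1 mM, comparable to the brain's own concentration. Fluid clears over hours, and pain and swelling over days, whereas we wait 21 days. Two narrow tracks are very unlikely to cost a healthy rat 40% of its movement by then.

Next, 6-hydroxydopamine oxidises, so could it run out during sixteen minutes of infusion? Ascorbate protects a fresh, shaded solution on that timescale, and the rotation would show that enough survived. Apomorphine acts on supersensitive receptors in the denervated left striatum and drives turning to the right. Strong turning generally requires extensive dopamine loss, which needles and saline don't produce. Giving it the following day also keeps the drug out of our open field result.

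Finally, the rats are older and have seen the arena before. One exposure three weeks earlier might reduce distance by roughly 10–20%, or 6–12 m. That could inflate our estimate, but it would need to be two to four times larger to explain the whole fall.

We could therefore say that the rats have functional evidence of a substantial left nigrostriatal lesion, accompanied by about 40% less locomotion, with the lesion the likeliest main cause. Mean speed largely restates distance, so we shouldn't count it as separate evidence of bradykinesia. We should report the 25 m as a change from baseline, since assigning an exact share to the toxin would take a vehicle group on the same schedule. Tyrosine hydroxylase staining would give the lesion's anatomical extent.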